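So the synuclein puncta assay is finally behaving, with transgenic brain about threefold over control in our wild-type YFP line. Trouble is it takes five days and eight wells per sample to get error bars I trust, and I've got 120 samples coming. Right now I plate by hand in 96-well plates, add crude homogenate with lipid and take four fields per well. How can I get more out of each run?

I'd first image the whole well and concentrate the seeds. Four fields can miss most of a sparse signal, so reimage an existing plate at 10x with a nuclear stain, score the percentage of cells with puncta automatically, and see whether three or four wells now match your eight.

To widen the window, try sodium phosphotungstate precipitation or a sarkosyl-insoluble pellet, washed and sonicated in PBS. Both remove material that causes toxicity and background. If that's too laborious for 120 samples, sonicate uniformly, clear at about 1,000 g for five minutes and match the protein input.

Then move to 384-well plates, starting at around 3,000 cells per well, with a dispenser or electronic multichannel and one lipid master mix. Let plates settle for 20 minutes at room temperature and fill the outer wells with PBS. At four wells per sample, everything fits on two plates with controls. Randomise the samples and put aliquots of one pooled positive, diluted in series, on each plate.

An A53T reporter often responds more strongly, and a FRET line read by flow can cut the wait to about three days, but either needs revalidating with your seeds. I'd only switch if the window stays narrow.

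Before committing, pilot six samples spanning your range, reading at days three, four and five, and keep the earliest that preserves their ranking.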